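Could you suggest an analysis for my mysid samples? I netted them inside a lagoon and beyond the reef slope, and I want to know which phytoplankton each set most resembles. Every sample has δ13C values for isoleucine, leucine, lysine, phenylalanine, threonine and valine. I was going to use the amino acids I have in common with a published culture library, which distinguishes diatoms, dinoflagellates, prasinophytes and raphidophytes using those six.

Your plan is sound. Keeping only shared amino acids causes trouble when it removes one that the separation needs, as when diatoms and prasinophytes merge without isoleucine. You have the whole published panel, isoleucine included, so nothing is lost.

Subtract each sample's six-value mean from its values, for cultures and mysids alike, and drop one redundant column. Fit a linear discriminant model to the cultures, cross-validate it as usual, and classify the mysids. Check that they lie near the source clusters, then compare resemblance between lagoon and outer samples.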